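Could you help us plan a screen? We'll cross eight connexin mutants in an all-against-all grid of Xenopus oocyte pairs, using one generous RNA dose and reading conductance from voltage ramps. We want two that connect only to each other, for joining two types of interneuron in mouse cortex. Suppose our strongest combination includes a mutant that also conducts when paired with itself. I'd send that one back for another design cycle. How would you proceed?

Keep that combination until you have tested it in mammalian cells. A connexin can self-couple in oocytes yet show no detectable self-coupling in a mammalian host, so your rule could discard a usable pair.

1. Transfect separate HEK293FT cultures with green or far-red fusions, beginning with 250 ng DNA. Wait 16–18 hours, then plate them together, overconfluent, on fibronectin for 20–24 hours. Verify that the protein reaches the membrane.

2. Run flow cytometry with doublets excluded, and calculate 100 × dual-labelled cells / all labelled cells over six replicates. Pair each mutant with itself, its partner, Cx36, Cx43 and other cortical connexins. Known incompatible pairs should give about 1–3%.

3. Give most care to a self-docking dose series that passes through and beyond your planned cortical expression, with wild-type, partner and negative controls. Failed positives mean that trafficking or the assay needs repair. If self-scores rise above background, try lower expression first.

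4. Patch about ten pairs per condition in Cx43/Cx45 double-knockout HEK293FT cells, including Cx36 as a positive control. Choose pairs in which both cells carry both labels by the same rule in every transfected group, since doing so only for partners exaggerates selectivity.

5. From −45 mV in both cells, step one from −160 to +70 mV in 200 ms pulses, record the other, and swap. Average the two baseline-subtracted junctional currents over the final 50 ms at +70 mV, calling over 100 pA coupled. Compare with untransfected knockouts by one-tailed rank-sum tests, correcting for false discovery rate. About a fifth of those couple anyway, which can mask a weak signal.

6. In mice, put each mutant on both sides of the circuit, and compare with untreated and intended-pair animals.

Start another design cycle if mammalian self-coupling persists at the level you need. If only the intended pair couples and changes the circuit, use it within the tested range.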